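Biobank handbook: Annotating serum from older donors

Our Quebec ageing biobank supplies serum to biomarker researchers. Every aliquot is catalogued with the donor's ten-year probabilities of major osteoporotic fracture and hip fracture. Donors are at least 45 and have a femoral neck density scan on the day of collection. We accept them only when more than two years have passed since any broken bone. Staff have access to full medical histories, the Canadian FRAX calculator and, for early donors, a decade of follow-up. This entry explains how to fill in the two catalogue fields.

1. Record how many distinct, clinically diagnosed low-trauma fractures the donor has had, and whether any was vertebral. Skip the skull, neck, hands, ankles and feet. We need this detail because FRAX asks only whether a fracture occurred, although number and site affect risk for years, beyond what density reveals.

2. Calculate Canadian FRAX with femoral neck density, selecting prior fracture if the count is one or more. Archive this output so that researchers can use it in sensitivity analyses.

3. Fill the catalogue fields from the first applicable line below. This is the essential step, since raw output would label some high-risk donors' serum as lower risk.

| Donor history | Major fracture field | Hip field |
|---|---|---|
| At least two fractures, at any qualifying sites | Output × 1.3 | Output × 1.7 |
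| A single clinical vertebral fracture | Output × 1.3 | Output |
| Any other single fracture, or none | Output | Output |

4. Never combine lines, because the first already covers donors with both spinal and other fractures. A lone hip fracture belongs on the last line, possibly because age and density already account for its risk.

5. Assign risk labels last, because donors can cross the 20% major fracture or 3% hip threshold. One old clinical vertebral fracture turns 18% and 2.6% into 23.4% and 2.6%.

6. Flag scores lacking bone density, scores from another country's model, and symptomless vertebral fractures detected only by imaging. The factors are not established for these cases.

7. Check the factors against our follow-up, since they derive mostly from women and await external validation. In a random two-thirds of followed donors, divide observed ten-year cumulative incidence by mean predicted probability within each history group, treating death as a competing risk. Keep ratios whose confidence intervals exclude one as local factors. Confirm that they bring the ratios near one in the remaining third.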